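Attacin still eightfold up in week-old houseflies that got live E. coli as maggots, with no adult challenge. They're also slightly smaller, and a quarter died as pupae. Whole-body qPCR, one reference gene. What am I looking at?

My best bet is that E. coli survived metamorphosis and is still stimulating the adults. Houseflies can carry larval bacteria through the pupa, and continuing infection would fit the smaller size and the deaths, if a quarter exceeds your control mortality.

Plate first. Surface-sterilize 10 to 15 flies per group, at emergence and at a week, and spread individual homogenates on MacConkey and a general medium, plus antibiotic plates if your strain is marked. Confirm colony identity, since flies carry their own coliforms. Recovering your strain supports persistence, while an excess of other bacteria suggests altered flora or secondary infection, calling for cleaner rearing.

Check the normalization too, since smaller flies may have different tissue proportions. Eightfold is three cycles, so see whether the reference Ct shifts at equal RNA input. Add a second validated reference, separate the sexes, and measure cecropin or defensin. Running gut and carcass separately will help distinguish a local response from a systemic one.

If cultures match controls and the induction holds, leftover peptidoglycan, tissue damage or a lasting change in regulation become the candidates. Next time, compare mock treatment, killed bacteria, your present dose and a tenfold lower one, which should also reduce the bias from studying only survivors. I'd only call it priming if adults free of the original bacteria also handle a challenge better than controls.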